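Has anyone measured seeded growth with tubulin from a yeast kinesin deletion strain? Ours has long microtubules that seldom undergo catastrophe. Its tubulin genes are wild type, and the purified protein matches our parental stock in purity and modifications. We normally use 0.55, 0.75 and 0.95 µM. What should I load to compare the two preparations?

Load your normal three concentrations for both. Searching at much lower concentrations, with blending in reserve, is for tubulin that is itself altered to favor assembly and may polymerize in solution at normal loadings. Your tubulin is wild type. The cellular phenotype comes from losing a kinesin, which gives no reason to expect a shifted working range after purification.

Run the preparations side by side with independent repeats, fit growth rate against concentration as v = kC − b, and compare the slopes and the rates at each loading.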